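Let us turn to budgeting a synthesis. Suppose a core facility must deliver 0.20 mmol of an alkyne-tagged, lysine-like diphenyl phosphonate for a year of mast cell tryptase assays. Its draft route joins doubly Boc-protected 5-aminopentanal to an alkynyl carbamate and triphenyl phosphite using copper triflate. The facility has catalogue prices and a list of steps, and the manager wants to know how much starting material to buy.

The amount to buy is the amount required divided by the product of the fractional yields, so look first for the smallest fraction. Here it is the condensation. Double Boc protection seems to cure the cyclisation of the mono-Boc aldehyde, but you should expect 5% or less, perhaps because the Lewis acid strips one group. Using 5-azidopentanal brings that to around 60–70%.

Budget for that route instead. Convert 5-bromopentan-1-ol to the azide, oxidise with Dess-Martin periodinane, and condense using catalytic copper(II) triflate in dichloromethane, without reductants. Then free the amine with polymer-supported triphenylphosphine in THF, including water for hydrolysis. Work in small batches behind a shield, never distil the azides, and wash out inorganic azide before it meets dichloromethane, acid or copper.

Suppose, purely for arithmetic, that the other three steps together return 0.30. You need 0.20/(0.30 × 0.60), or about 1.1 mmol. At 0.05 for the condensation, you would need over 13 mmol. The condensation estimate rests on few examples, so pilot every step, including the reduction, and substitute your own yields.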